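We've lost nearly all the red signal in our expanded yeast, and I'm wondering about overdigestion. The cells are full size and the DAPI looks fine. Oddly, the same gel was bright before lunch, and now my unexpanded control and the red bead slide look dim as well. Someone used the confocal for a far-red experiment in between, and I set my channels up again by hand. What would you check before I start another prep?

I'd check the confocal's red channel settings first. Digestion can't dim a bead slide or your unexpanded control, so something was probably left in the far-red configuration, and your gel is very likely fine.

Use the beads for these checks to avoid bleaching your sample:

1. Open an image from before lunch and use the reuse or apply settings function. If the brightness returns, you're done.
2. Otherwise, compare the light path with that image's metadata. For most red labels you want 561 nm excitation, a matching main dichroic and detection at roughly 570 to 630 nm. Look for a leftover far-red filter or splitter, including any moved by hand.
3. Match the laser power, detector, gain, detector mode, pinhole (about 1 Airy unit) and dwell time. Compare raw pixel values, since display scaling can mislead.
4. If the beads are still dim, view them through the eyepieces with the lamp and red cube. Bright beads there point to the confocal laser or detection path, so ask the facility to check the 561 nm output.

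Once the beads match their earlier brightness, image a fresh area of the gel. If only this morning's fields remain dim, those have bleached. Meanwhile, keep the gel wet and dark, or try it on another microscope if you need the images today.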